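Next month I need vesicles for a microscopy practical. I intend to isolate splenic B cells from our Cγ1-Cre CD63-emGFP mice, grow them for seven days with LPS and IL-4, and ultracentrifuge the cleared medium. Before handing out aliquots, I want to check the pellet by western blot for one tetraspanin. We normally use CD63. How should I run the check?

Which tetraspanins show up in vesicle pellets from these reporter cells depends on what the cells were stimulated with, so I should look at my medium before settling on an antibody. The troublesome case is a week in IL-4 alone, where CD9 is reliably detected but CD63 and CD81 are not. LPS alone would also make CD63 a poor choice, as it is much weaker there.

My flasks will contain both LPS and IL-4. That combination gives strong bands for all three markers. More efficient induction of the reporter probably accounts for some of the CD63 signal, but my choice is the same whatever the explanation, since I am using the reporter mice and the band is strong in this condition.

I therefore have no reason to change markers. I'll clear the medium, pellet it at 118,000 × g for 70 minutes at 4 °C, and run 10 µg of protein under non-reducing conditions with our normal controls. Then I'll probe for CD63 as usual and aliquot the preparation if it passes.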